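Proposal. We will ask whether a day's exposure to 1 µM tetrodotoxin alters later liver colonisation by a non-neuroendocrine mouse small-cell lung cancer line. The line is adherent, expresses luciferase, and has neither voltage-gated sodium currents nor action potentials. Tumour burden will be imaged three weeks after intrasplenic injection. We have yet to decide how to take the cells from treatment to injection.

Review. A short exposure judged weeks later made me pause, since recovery can erase an effect or overshoot it. Excitable neuroendocrine cells released from this blocker produce more liver tumour than controls, probably because they compensate for silence and then become hyperactive. Testing their dependence on firing takes sustained inhibition.

That compensation, though, needs some activity to have been suppressed. Your line has no sodium current to block and no firing to restore, so ordinary pretreatment suits your question. Treat with drug or vehicle for 24 hours, wash both groups identically, inject equal numbers of viable cells, and image as proposed.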